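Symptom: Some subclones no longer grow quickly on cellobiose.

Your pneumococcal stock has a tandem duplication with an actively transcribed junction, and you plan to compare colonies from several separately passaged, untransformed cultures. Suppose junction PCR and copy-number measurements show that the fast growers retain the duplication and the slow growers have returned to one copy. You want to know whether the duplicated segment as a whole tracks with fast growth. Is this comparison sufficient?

Yes. Comparing clones that kept the duplication with clones that lost it answers this question directly.

Duplications become misleading when a knockout cassette fits both copies and the transformants are assumed to include both kinds of mutant. At pneumococcal patA, they can all carry the cassette in the first copy and look unchanged. Your subclones have received no cassette, and you already know the duplication status of each, so there is no hidden insertion site to find.

Finish the comparison in the normal way. Use independently derived clones of each class, start them at the same density in the same batch of cellobiose medium, and measure replicate growth curves beside the original stock. Take the DNA for genotyping from the cultures you assay, since tandem repeats can be lost during growth.

The result concerns the entire segment and does not single out a gene or a copy, which you have not asked it to do. If the two classes separate consistently, report that fast growth on cellobiose tracks with the duplication.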